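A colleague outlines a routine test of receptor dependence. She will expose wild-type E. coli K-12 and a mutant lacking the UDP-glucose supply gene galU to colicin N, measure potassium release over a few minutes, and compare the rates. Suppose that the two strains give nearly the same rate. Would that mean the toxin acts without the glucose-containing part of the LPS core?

It would not. ΔgalU is expected to respond almost normally, even though deleting the core glucose transferase WaaG or the heptose transferase WaaF abolishes efflux in brief, low-dose assays. A supply deletion cannot be assumed to reproduce a transferase deletion. She should test the parent, ΔgalU and ΔwaaG side by side, with and without toxin, and examine their LPS on a gel if the mutants disagree. For the negative control, she should add ΔwaaF, which also resists in growth assays, and adopt it once it matches untreated cells at her dose and duration.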